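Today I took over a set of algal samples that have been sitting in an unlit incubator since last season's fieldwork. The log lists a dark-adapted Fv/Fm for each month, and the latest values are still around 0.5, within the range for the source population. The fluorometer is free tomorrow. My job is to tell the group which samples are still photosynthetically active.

I cannot tell from this log. Stored algae can hold that ratio with no measurable electron transport, since a flash after darkness tests only potential efficiency.

Tomorrow I will run rapid light curves, stepping irradiance E upward every 20 seconds through a range that saturates fresh cells. Each step's effective yield Y gives me relative transport, 0.5 × Y × E. Only samples with measurable transport go on my active list, although the rest are not necessarily dead. Until then, I will tell the group only that variable fluorescence is still present.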